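An addition reveals little when the material arrives already supplied. Maltose-binding protein closes around maltose, yet when purified from mammalian cells it can be shut from the start, probably around a host molecule. Maltose then changes nothing, and the supposedly open reference is really closed.

Likewise, germ-free mosquito larvae can develop as well on a heavy dose of metabolically defective bacteria as on normal ones. The inoculum probably brings ready-made nutrients, so a useful pathway looks dispensable. In both cases, the condition meant to lack something has probably obtained it elsewhere.

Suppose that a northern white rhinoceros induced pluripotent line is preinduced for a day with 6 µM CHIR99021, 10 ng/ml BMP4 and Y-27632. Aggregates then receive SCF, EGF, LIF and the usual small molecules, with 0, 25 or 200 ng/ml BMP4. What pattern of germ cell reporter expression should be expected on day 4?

Here, too, the zero has a history. Preinduction probably provides the signal beforehand, as the host cell provides a ligand and the inoculum provides food. Expect that zero may read high, and that subtracting it as background would erase real primordial germ cell-like cells.

Prior supply alone would predict a flat curve. The further, thinly documented fact is that aggregate BMP4 can be inhibitory after this preinduction, so the curve may fall from its very first point. Treat BMP4-free aggregates as a candidate recipe, never as the negative control. Gate with undifferentiated and reporter-free cells, replicate all doses equally, and adopt zero if it yields the most cells with confirmed germ cell markers.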